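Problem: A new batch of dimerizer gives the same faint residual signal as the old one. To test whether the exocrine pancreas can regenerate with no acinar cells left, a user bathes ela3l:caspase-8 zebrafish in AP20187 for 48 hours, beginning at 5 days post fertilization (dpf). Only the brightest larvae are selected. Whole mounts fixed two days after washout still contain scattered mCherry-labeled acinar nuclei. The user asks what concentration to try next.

Solution: Use 5 µM and shift the exposure to 7–9 dpf. Even the brightest pancreas is proliferating quickly at 5 dpf. The leftover cells were probably too immature to express caspase-8 during the bath, in which case no dose would have killed them. Once proliferation subsides, at about 7 dpf, ablation can be virtually complete.

To verify the fix, harvest at washout and at two-day intervals through day 8, each time after a 48-hour EdU incubation. On days 2–4, once debris has cleared, count mCherry nuclei and express acinar volume as a fraction of that in untreated fish of equal age. Measure ela3l and trypsin by qPCR too. Nuclei with both mCherry and EdU should be very rare through day 4, with recovery gathering speed around day 6. Frequent double labeling calls for a still later start, as this window is not a proven optimum.

Carboxypeptidase A staining should still show a few ela3l-negative cells in the pancreatic head. They may supply the new tissue, although lineage tracing is needed to establish that.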